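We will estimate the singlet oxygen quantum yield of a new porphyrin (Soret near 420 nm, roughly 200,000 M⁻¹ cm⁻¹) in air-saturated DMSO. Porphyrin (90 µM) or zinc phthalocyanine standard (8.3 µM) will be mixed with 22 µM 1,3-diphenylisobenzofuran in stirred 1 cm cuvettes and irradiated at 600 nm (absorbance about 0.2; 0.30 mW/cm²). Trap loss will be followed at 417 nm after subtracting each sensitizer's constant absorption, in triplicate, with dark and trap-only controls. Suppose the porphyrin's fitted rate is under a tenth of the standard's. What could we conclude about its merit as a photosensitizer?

Imagine that you dismiss this porphyrin and it later proves to be a good sensitizer. Your dark control was flat, the trap alone was stable, and the standard bleached it cleanly. None of those shows that you could see the trap disappear in the porphyrin cuvette.

At 90 µM, with an extinction coefficient of 200,000 M⁻¹ cm⁻¹ and a 1 cm path, the Soret absorbance is about 18. At 417 nm you are almost on that peak, whereas most spectrophotometers become unreliable around 2 to 3. Even a quarter of the peak value would be too much. The trap adds only about 0.5, and the detector will see essentially stray light whether it is present or fully consumed. Subtracting a constant cannot recover that information. Zinc phthalocyanine absorbs little at 417 nm, so your standard will behave well, and the comfortable absorbance at 600 nm says nothing about the monitoring wavelength. This failure is practically certain.

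Aggregation at 90 µM could also lower the true yield, but you cannot assess that from a saturated reading.

You could therefore conclude nothing about the porphyrin's merit, because even an excellent sensitizer would give a nearly flat trace. You can confirm this by checking whether adding the trap raises the raw 417 nm reading by the expected 0.5. Then repeat with roughly 3 to 4 µM porphyrin, keeping total absorbance there below about 1.5. Absorbance at 600 nm will fall below 0.01, so calculate it from a measured extinction coefficient, correct for absorbed photons, dilute the standard comparably and irradiate for longer. A stronger Q band with a suitable standard would also help, provided the trap-only control stays stable. Alternatively, compare singlet oxygen phosphorescence at 1270 nm, ideally in a solvent where that emission is stronger than in DMSO.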